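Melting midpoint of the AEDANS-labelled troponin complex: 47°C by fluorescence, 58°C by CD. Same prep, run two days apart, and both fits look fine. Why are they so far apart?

Most likely both numbers are right and describe different events. AEDANS reports on its immediate surroundings, whereas CD at 222 nm averages over all the helix. Troponin melts in several stages, so the labelled region can loosen, or lose contact with its neighbouring subunit, at 47°C while most of the helix survives to 58°C. Overlapping transitions can still give a handsome single sigmoid.

The next candidate is a difference in conditions. CD is often run in a different buffer and at a different concentration. Calcium and magnesium strongly stabilise troponin C, phosphate can precipitate calcium, and Tris loses nearly a pH unit over a 35°C rise. A more dilute complex also dissociates earlier. Less likely, the label destabilises the protein: with incomplete labelling, fluorescence sees only the labelled molecules while CD sees them all.

Start with the data you have. Plot the derivative of the CD curve and look for a shoulder near 47°C, which would support an early local transition. Then refit the fluorescence with sloping baselines, because AEDANS dims on heating regardless of unfolding and that can drag the midpoint.

Next, split one solution between the instruments on the same day. About 2 µM complex in 5 to 10 mM MOPS, 100 mM KCl and 0.5 mM calcium will work at 222 nm in a 1 mm cell. Ramp both at 1°C per minute and check the liquid with a thermocouple, since holders can be several degrees out. Include unlabelled complex in the CD, and run a gel in case troponin I or T was clipped during storage.

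If the gap closes, it was the conditions or sample ageing. If the unlabelled complex is more stable, try another labelling site. If the gap persists, repeat the fluorescence at a tenfold lower concentration: a lower midpoint points to reversible dissociation, and an unchanged one to local unfolding or irreversible release. Also scan and heat the labelled subunit alone, if it stays soluble. The free subunit gives the dye its own environment, so even a blue shift can mean release. If the complex moves towards the free spectrum at 47°C and the subunit alone shows no step there, release is likely, though unfolding may accompany it. In either case, report the two midpoints separately, calling them apparent unless the signals recover on cooling.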